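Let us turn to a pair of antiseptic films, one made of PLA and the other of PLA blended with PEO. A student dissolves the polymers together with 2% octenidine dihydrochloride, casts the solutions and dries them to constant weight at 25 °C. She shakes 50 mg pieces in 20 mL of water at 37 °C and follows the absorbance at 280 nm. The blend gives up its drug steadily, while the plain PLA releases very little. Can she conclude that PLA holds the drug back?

A hurried verdict that the water was at fault would throw away a real difference between her films. That suspicion belongs to octenidine processed at around 220 °C, which can remain antimicrobial yet dissolve poorly in water. For a melt-printed film, we would measure the heated drug's solubility and start with 2 wt% Tween 20.

But look at how she made these. They dried at 25 °C, so there was no heating to change the salt. Each piece holds about 1 mg, giving only 0.05 mg/mL on complete release. That is well below a third of its solubility, and water is a sound choice.

She should therefore finish in the usual way. She subtracts readings from drug-free films and converts absorbance using aqueous standards. She multiplies the current concentration by the vessel volume, adds the drug removed in earlier samples, and divides by the measured starting content. Finally, she extracts the used films. If the unreleased drug is there, she can report that PLA retains it.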